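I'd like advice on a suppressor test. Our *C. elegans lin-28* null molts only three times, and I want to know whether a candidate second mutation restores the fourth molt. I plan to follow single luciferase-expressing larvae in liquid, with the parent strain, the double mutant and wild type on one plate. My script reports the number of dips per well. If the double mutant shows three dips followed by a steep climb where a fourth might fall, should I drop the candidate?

Dropping it on that count could throw away a partial suppressor. Your script would give the same score to a worm that finishes molting after three rounds and one that attempts a fourth and fails. In *lin-28; lin-46* double nulls in liquid, a climb in place of the fourth dip accompanies defective shedding of the pharyngeal cuticle. For your candidate, the timing cannot settle the matter, especially since the parent stops at three molts and a burst vulva also increases the light.

Flag these wells as suspected defective molts. End the run once the climb has appeared, and retrieve each worm with its well number. Use differential interference contrast to check for cuticle clinging to the mouth, a torn pharynx and vulval rupture. For comparison, take double mutants that dipped normally on that plate, or wild type if there are none.

List completed and attempted molts in separate columns, and state the culture conditions. If the heads confirm failed shedding, score three completed molts plus a defective fourth, and keep the candidate as a partial suppressor.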